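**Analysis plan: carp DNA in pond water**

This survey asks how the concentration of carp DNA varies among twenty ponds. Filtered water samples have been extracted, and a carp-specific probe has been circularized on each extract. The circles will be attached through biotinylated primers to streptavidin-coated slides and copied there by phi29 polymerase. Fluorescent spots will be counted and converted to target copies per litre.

All samples and standards will be amplified in 15% PEG 4000, added to 1× phi29 buffer with 0.25 mM dNTPs and 0.2 U/µl enzyme, for two hours at 37 °C. This makes one captured circle correspond to approximately one intense, round spot. Buffer alone leaves diffuse, many-peaked products on the slide, which escape detection or fragment during counting, so a pond with little carp DNA could appear to have none. We will omit compaction oligonucleotides because they are much less effective.

Support for the 15% figure is limited to a single slide type. We will therefore first confirm it against 0, 10 and 20%, scoring spot abundance, intensity and shape.

For each well, we will average at least three 20× fields and scale by well area over field area. Diluted circle standards must give a log-log slope close to one. Samples above roughly 10 pM will be diluted to keep spots apart. Known amounts of carp DNA, carried through the whole workflow, will calibrate extraction, ligation and capture losses before conversion to copies per litre.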